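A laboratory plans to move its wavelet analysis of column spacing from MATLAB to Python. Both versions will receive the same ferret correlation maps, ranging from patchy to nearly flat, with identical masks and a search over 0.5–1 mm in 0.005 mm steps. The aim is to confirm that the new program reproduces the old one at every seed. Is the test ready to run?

Some inputs may contain no repeat, yet the search will choose a wavelength for each. Flat maps can thus acquire realistic spacings, probably set by the mask's perimeter, and that may well happen here. It misleads, however, only when someone reads the number as a property of cortex. This test asks whether two programs do the same arithmetic, and a faithful translation should reproduce the value whatever its origin.

The plan can run as written. Process every map with both versions, subtract the outputs seed by seed, and trace any discrepancy to rounding or a coding difference. Accept the new program when the outputs agree.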